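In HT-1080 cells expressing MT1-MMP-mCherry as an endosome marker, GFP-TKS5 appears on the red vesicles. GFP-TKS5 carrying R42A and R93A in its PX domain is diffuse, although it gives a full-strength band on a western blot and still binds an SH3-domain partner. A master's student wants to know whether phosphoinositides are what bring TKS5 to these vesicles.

**1. Do these data establish a lipid requirement?**

They show only that an intact PX domain is needed. R42A eliminates detectable lipid binding while mostly sparing MT1-MMP association and recruitment. R93A mostly spares lipid binding while eliminating both of those. Neither the blot nor the SH3 control tests the PX domain's own partners, which here include the marker.

**2. Which experiment matters most?**

The student should test each single mutant on lipid strips and by co-immunoprecipitation with MT1-MMP, using both whole TKS5 and its PX domain. He should then quantify GFP within segmented vesicles at matched expression of both proteins. R42A reports the lipid contribution, which is probably modest with MT1-MMP overexpressed but could be larger at endogenous levels.

**3. What would confirm the interpretation?**

He should image wild-type TKS5 through 15 minutes of 6 µM SAR405 to remove endosomal PI3P, expecting the invadopodial pool to persist. He should also express tail-deleted MT1-MMP in MT1-MMP knockout cells. If each treatment mirrors the corresponding mutant, both inputs contribute, although the protein association may be indirect.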